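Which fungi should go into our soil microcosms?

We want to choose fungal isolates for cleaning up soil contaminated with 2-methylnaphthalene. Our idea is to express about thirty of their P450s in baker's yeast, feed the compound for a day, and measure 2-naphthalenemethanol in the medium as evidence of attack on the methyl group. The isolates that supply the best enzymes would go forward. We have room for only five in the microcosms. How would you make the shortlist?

Measure 2-naphthoic acid too, or your shortlist may leave out enzymes you want. Your intended marker is a primary alcohol, and a long yeast feeding does not always leave one to measure. With the herbicide pinoxaden, active grass CYP81s give the acid after a day and no detectable alcohol in the medium. My own view is that the P450 or the yeast carries the oxidation onward. Your fungal enzymes and substrate could behave differently, so keep both products in play.

Here is how I would run it.

1. Feed the P450 strains and empty-vector yeast in closed vessels with ample headspace. Include a cell-free vessel, since methylnaphthalene is volatile and its disappearance alone is weak evidence. Withdraw samples at roughly 3 and 24 hours.
2. Look for the alcohol (+15.995 Da, neutral mass 158.073), aldehyde (+13.979, 156.058) and acid (+29.974, 172.052). Check recovery with standards. The acid suits negative-mode LC-MS at m/z 171.045, while for GC-MS you should acidify, extract and derivatize.
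3. Call a hit whenever a confirmed product depends on the P450. Acid alone qualifies. Rank hits by the calibrated molar sum of the products.
4. Before rejecting an enzyme, try it in microsomes with the same analysis. Live cells can miss an activity that microsomes show, and the reverse also happens, so a microsomal blank needs its day in culture as well. Use equal concentrations to follow up any disagreement.
5. If you have an easy substrate for an enzyme, use it to check function. Don't take its conversion as proof that a methylnaphthalene negative is true.

This screen identifies enzymes that begin the attack, and the microcosms will test actual removal from soil. Give your five places to the isolates whose enzymes make the most total oxidized product, including any that yield only naphthoic acid.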